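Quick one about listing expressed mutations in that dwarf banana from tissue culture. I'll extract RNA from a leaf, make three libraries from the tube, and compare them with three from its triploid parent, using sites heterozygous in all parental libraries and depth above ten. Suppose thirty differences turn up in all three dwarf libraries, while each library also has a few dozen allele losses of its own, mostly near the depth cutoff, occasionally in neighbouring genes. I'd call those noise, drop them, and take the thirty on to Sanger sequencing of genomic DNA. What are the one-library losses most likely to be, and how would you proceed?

Could the losses be real? Tissue culture can produce chimeric plants, and a leaf sector could lose or silence a chromosome segment. That would affect neighbouring genes. But could it affect just one library? I don't see how. All three come from one tube, so the RNA from any sectors is already mixed.

Is sampling enough, then? In a triploid, the rarer allele often supplies about a third of the reads. At a depth of eleven, the chance of missing it entirely is two thirds to the eleventh power, or about 1%. Unequal allele expression and PCR duplicates raise that. So does a caller that demands several supporting reads. A few thousand shallow sites could easily give dozens of losses per library. They would gather near the cutoff, as yours do.

What about the neighbours? Expressed genes are unevenly spaced, and I'd expect occasional close pairs by chance. A real segmental loss should give a run of affected sites, including deep ones, in all three libraries. Could RNases have been working in the tube between preparations? That should leave one library clearly worse, whereas yours have similar counts.

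Might the thirty be noise too? A few might, where one allele is always weakly expressed. Others may be real expression changes with no DNA change. Genomic sequencing is the right test for separating those from mutations.

I'm confident that the one-library losses are mostly random allele dropout during library preparation and sequencing. I would drop them and take the thirty to Sanger as planned, running parental DNA alongside so you can recognise a one-in-three allele peak.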